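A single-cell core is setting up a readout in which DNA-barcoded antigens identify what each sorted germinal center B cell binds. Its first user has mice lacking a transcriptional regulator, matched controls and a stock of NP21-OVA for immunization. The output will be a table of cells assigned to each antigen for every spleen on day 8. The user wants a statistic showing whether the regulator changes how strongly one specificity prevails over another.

Replace NP21-OVA with two lighter conjugates that produce opposite winners, and analyze the ratio of NP and OVA binders under each. The reason follows from how the counts arise.

Let D and S be the frequencies of the normally dominant and subdominant specificities. With R = D/S, the leader's share of the two is p = R/(1 + R). Suppose gene loss multiplies R by k. The share then changes by

Δp = p(1 − p)(k − 1)/[1 + p(k − 1)].

For k = 2, a share of two thirds rises by about 13 percentage points, whereas a share of 99% rises by half a point. Dense NP drives p toward one through avidity. Taking the ratio alone cannot rescue this, because S then approaches background. Barcodes cannot count competitors that were never recruited.

Restore S as follows.

1. React NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at molar ratios of roughly 1:1, 5:1 and 10:1 overnight at room temperature. Clear the precipitate and dialyze against PBS.
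2. Estimate loading as (A430/4230)/(A280/30590), aiming near 3 and 9.
3. Because these values are nominal, pilot each batch in wild types, giving 100 µg intraperitoneally, mixed 1:1 with alum. On day 8, require an OVA lead with one and an NP lead with the other, with both minorities measurable.
4. Immunize both genotypes with each. Label with separately barcoded NP and OVA probes, sort live B220+ Fas+ GL7+ cells, and verify assignments against conventional staining.
5. Compare R between genotypes, using mice as replicates. Also report D, S, their sum and germinal center size.

If the regulator restrains dominance, k exceeds one under both conjugates. Check naive precursor frequencies, serum IgG1 against both targets and, by ELISA, preservation of OVA epitopes. Use B cell-specific deletion to test whether the effect is intrinsic.

The approach rests on one gene at one early time, so verify the reversal yourself. R may reflect competition before germinal center entry, and it measures neither sequence diversity nor later selection.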